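When a polymer vanishes from water, have microbes eaten it? A standard sludge test assumes so, counting all lost dissolved carbon as biodegradation. Yet carbon can disappear uneaten, probably because fragments stick to sludge or glass. Name a total after one contributor, and that contributor gets credit for the rest.

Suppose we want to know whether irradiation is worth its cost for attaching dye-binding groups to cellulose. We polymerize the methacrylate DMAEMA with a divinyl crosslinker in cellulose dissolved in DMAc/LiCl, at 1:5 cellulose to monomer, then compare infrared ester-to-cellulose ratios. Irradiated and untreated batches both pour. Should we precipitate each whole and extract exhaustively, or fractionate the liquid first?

Our ester band is a total too. Grafts correspond to the carbon eaten, and free crosslinked particles to the carbon merely mislaid. Water closes the cellulose around those particles, and no extraction dissolves them. They can lift the ratio tenfold or more and exaggerate the benefit of irradiation, so we might pay for very little.

The microbiologist can switch to measuring oxygen uptake. We keep our instrument and fractionate first, because this microgel happens to be coarse, about 30 µm. Dilute fivefold with DMAc/LiCl, keeping water out. Spin at about 1,450 × g for ten minutes, and pass the supernatant through a 10–16 µm sinter. Only then precipitate, wash and dry, and judge irradiation by the ratios of those soluble fractions.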